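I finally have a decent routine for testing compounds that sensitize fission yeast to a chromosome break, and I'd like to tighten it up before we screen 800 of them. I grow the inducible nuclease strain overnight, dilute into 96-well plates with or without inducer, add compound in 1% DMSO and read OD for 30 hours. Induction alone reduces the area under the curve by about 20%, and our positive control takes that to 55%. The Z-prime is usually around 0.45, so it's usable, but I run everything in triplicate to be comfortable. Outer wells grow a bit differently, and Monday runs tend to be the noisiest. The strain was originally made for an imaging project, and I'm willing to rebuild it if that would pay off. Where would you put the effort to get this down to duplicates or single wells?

I'd fix the inoculum and plate effects before rebuilding. Your numbers imply a standard deviation of about three percentage points, and trimming that to two would lift Z-prime above 0.6.

1. Standardize the preculture. Monday noise suggests cells recovering from a weekend in stationary phase or the fridge. Use plates of a fixed age, keep cultures in log phase for a full day, and start at one OD, around 0.05.

2. Use a breathable seal and prewarmed medium, and fill the outer wells with medium if edge effects persist. Scatter at least six of each control across every plate and normalize within plates.

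3. Reanalyze existing curves using later time windows, since growth before cutting dilutes the signal. Compare induced with uninduced growth for each compound to discount general toxicity.

Then rescore your old triplicates as single wells. If they recover the same hits, screen once per condition with a lenient cutoff and retest the top 5% in triplicate, including a nuclease-dead control. Otherwise, use duplicates on separate days.

Rebuild if induction is slow, as with nmt1, which takes about 16 hours, or if the nuclease is on a plasmid or the imaging tags affect repair. I'd then integrate a fast inducible nuclease into a background lacking the efflux pumps bfr1 and pmd1, rechecking DMSO tolerance.

Also look up the cut site. Beyond an arm's last essential gene, breaks can heal efficiently by recombining to acquire a new end, so your mild 20% effect and your hits could reflect that particular repair route. If it's there, check cutting by qPCR and pilot an internal site such as lys1, weakening induction to leave room for sensitization.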